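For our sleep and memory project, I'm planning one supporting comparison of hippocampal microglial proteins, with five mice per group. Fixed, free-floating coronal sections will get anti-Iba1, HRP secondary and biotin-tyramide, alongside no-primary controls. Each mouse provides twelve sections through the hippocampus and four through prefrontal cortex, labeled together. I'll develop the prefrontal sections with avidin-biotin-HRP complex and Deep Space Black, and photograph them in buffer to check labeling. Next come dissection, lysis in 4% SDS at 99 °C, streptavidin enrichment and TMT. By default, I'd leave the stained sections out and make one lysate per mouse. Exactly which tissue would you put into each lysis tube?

I want hippocampal proteins biotinylated near Iba1, so I need to consider both where the tissue comes from and what has been done to it. The prefrontal sections are the wrong region. Development also covers their biotin with avidin, adds biotinylated HRP and deposits an insoluble product that could hinder extraction. Hot SDS might reverse some of that, but I gain nothing by finding out. They stay out, at no cost in hippocampal material.

The other twelve sections never see chromogen. Fixation crosslinks their proteins, but sustained heating in 4% SDS is meant to deal with that, and the covalent tyramide label will survive. The usual dilution before streptavidin capture handles the detergent. Microglia contribute little of the total protein, so I would pool sections within each mouse, which also keeps the animal as the replicate.

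Those are whole coronal sections, though, and the antibody will label cortical and thalamic microglia just as well. It also labels macrophages in the meninges and choroid plexus, both directly against the hippocampus. That labeling depends on the primary, so a no-primary control cannot subtract it. Dissection can remove most of it, although some perivascular macrophages will remain.

Streptavidin will also collect endogenous biotinylated carboxylases, and any residual tissue peroxidase can deposit tyramide. The planned no-primary sections account for both, provided they remain separate through enrichment.

Each experimental tube therefore gets both hippocampi dissected from one mouse's Iba1-labeled, undeveloped sections, all twelve unless some were assigned to the no-primary control. I would trim away cortex, thalamus, fimbria, choroid plexus and adherent meninges. That gives ten experimental lysates, with identically dissected no-primary tissue in its own tubes. I see little risk in the default and would go ahead with it.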